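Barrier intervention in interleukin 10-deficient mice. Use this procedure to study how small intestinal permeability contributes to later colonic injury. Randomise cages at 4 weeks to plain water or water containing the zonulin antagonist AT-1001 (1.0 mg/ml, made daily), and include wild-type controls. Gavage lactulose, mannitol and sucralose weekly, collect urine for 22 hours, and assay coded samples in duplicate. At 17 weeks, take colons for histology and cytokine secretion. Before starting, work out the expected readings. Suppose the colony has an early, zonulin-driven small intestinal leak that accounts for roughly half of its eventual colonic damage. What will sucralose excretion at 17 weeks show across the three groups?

I first need to ask where sucralose crosses. It resists bacterial fermentation, whereas lactulose and mannitol are degraded in the colon, so a 22-hour collection samples the whole gut. Could the small intestinal leak therefore dominate the reading? It will contribute, but by 17 weeks an inflamed colon should be a major route. Both contributions also fall with treatment, so this affects the size of the difference without changing the order.

I also wonder whether AT-1001 could tighten the colon directly, making me credit the wrong segment. For that, a substantial amount would have to arrive intact and find a responsive pathway. It is a short peptide exposed to pancreatic and brush-border peptidases along the way, and zonulin responses are chiefly small intestinal, so I consider this unlikely. An early fall in the lactulose/mannitol ratio, before the sucralose curves diverge widely, would support the intended sequence.

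I expect sucralose excretion to be highest in untreated deficient mice, intermediate in treated deficient mice and lowest in wild types. Treatment removes the leak-dependent share of injury, but the interleukin 10 defect still drives the rest. The treated value should lie very roughly midway, since permeability need not scale linearly with damage.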